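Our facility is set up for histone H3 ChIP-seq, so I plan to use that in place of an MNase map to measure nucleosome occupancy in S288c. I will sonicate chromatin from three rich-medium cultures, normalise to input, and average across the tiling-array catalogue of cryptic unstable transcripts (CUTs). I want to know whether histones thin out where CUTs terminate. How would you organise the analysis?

Divide the catalogue into entries that rrp6Δ RNA-seq confirms and entries it doesn't, then average H3 over each. Changing the assay leaves the list unchanged. Roughly a fifth of it goes unrecovered, shows little stabilisation overall, and dominates the catalogue's mild 3′ nucleosome dip, probably through the inclusion of transcripts that aren't CUTs.

GSE74028 has the stranded replicates you need. Average their coverage per ten million mapped reads and segment (rrp6Δ + 1)/(wild type + 1) with a hidden Markov model targeting about twofold elevation or more. Exclude snRNA, snoRNA, rRNA and genotype-related calls and the entries overlapping them. Merge same-strand calls within 450 bp, and discard those under 100 nucleotides or in the lowest third of nonzero mutant coverage. Require 25% overlap of either length for confirmation.

Plot H3 over input for both groups in 500 bp windows at each end, using 5′ depletion to check your resolution. Repeat with independently mapped 3′ ends and without entries beside gene ends. Answer your question from the confirmed curve, and withhold any claim resting mainly on the other.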